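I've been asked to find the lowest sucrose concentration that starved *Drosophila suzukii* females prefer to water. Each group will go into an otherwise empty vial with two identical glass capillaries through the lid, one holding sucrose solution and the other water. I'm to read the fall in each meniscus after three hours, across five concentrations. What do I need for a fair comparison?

Most people would start by treating the water capillary as the blank and calculating a preference index. Is there any reason I shouldn't?

The choice of blank does need care when these flies are offered droplets on leaves. There, hungry females visit plain agar far more than water and spend much longer on it, so swapping one for the other could alter how good a bait looks. If I were using a gel droplet as my control, I'd test both blanks.

But my vials contain no agar. Both choices are liquids in matching glass tubes, and water is the solvent for the sucrose. The only difference between the choices is the sugar I'm asking about.

I'll alternate the sucrose side between vials and run fly-free vials to correct for evaporation. For each vial, the index will be sucrose solution consumed minus water consumed, divided by their sum. Then I'll look for the lowest concentration with an index reliably above zero, treating vials as replicates. Water stays as my only blank.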